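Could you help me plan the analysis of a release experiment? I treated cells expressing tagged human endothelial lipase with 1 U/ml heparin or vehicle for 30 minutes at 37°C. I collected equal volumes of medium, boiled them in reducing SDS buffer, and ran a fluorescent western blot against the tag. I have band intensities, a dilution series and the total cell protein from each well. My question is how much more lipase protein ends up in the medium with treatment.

Standard densitometry will answer this. Your dose and temperature would matter if you were measuring phospholipase rates, because under those conditions heparin can make the soluble enzyme's activity fade appreciably faster. An activity comparison would need a baseline with equal heparin exposure, or the extra loss could pass for inhibition. You are detecting a tag on denatured protein, however, and that signal does not require the enzyme to have been active when you collected it.

I would analyze the blot as follows.

1. Use the dilution series to confirm that your bands fall within the linear range.
2. Subtract local background and quantify the same band in every lane, recording any cleavage fragment separately.
3. Divide each intensity by the total cell protein from its well.
4. Divide the treated value by the vehicle value from the same blot, and summarize that ratio across independent cultures.

Apply no correction for activity decay. Describe the result as the fold change in lipase protein in the medium after 30 minutes.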